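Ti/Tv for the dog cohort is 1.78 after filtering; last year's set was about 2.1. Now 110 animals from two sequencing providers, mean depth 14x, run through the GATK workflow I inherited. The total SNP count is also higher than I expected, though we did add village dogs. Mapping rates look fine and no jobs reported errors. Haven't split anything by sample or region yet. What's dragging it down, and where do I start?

Most likely, false positives are getting through your filters. Random errors have a Ti/Tv near 0.5, so roughly 10% junk would explain the drop. Village dogs add real SNPs, but shouldn't lower the ratio this much.

First, confirm that you're counting only biallelic PASS SNPs, since GATK labels failures without removing them. Then check the inherited filter. If it uses VQSR, a 99.9 tranche or poor sites in the truth set can make it too permissive. Even verified array markers can be badly called in your reads, and VQSR lowers its cutoff to keep them. Remove training and truth markers that fail the thresholds below in your own calls, then recalibrate and try 99.0.

Next, suspect a provider effect or a few bad samples. Run bcftools stats -f PASS -s - and compare singleton counts, heterozygosity and Ti/Tv by provider, keeping village dogs separate. Excess singletons are the best clue, because shared real variants dominate each animal's Ti/Tv. Check outliers for contamination and for excess C-to-A changes from oxidative damage, and drop or resequence the worst.

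If samples look alike, split by region. A low ratio confined to repeats, unplaced contigs or unusually deep sites indicates mismapping, which mapping rates won't reveal. Mask those regions.

As a fallback, remove sites with QD < 2, FS > 60, SOR > 3, MQ < 40 or over twice the typical depth. You should get back to about 2.0 to 2.1, with a much lower ratio among the discarded sites.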